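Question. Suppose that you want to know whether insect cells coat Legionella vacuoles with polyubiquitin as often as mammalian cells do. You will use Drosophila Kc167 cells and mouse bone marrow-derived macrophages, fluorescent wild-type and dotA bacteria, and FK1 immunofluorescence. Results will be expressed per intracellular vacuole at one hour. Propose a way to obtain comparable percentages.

Model answer. The fly cells may ingest fewer bacteria, but expressing results per vacuole allows for that.

It does not allow for a label that marks both a compartment and the space around it. Wherever that space is strongly labelled, true positives blend in and are missed. FK1 detects cytosolic polyubiquitin, so bright Kc167 cytosol could suggest, falsely, that insects lack the coat. Masking is unconfirmed in Kc167, and findings in human U937 cells are inconsistent between laboratories, so it needs checking.

Begin with both strains in intact cells of each host, imaged identically without saturation. The macrophages should show roughly 65–80% positive wild-type vacuoles. If each host separates wild type from dotA convincingly, score these preparations.

Should diffuse staining obscure the positive control, disrupt both cell types gently in cold, isotonic, detergent-free buffer with protease and deubiquitinase inhibitors. Remove nuclei at low speed, spin the supernatant onto coated coverslips, fix and stain. Count at least 100 membrane-enclosed bacteria per replicate, using dotA vacuoles to define the cutoff.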